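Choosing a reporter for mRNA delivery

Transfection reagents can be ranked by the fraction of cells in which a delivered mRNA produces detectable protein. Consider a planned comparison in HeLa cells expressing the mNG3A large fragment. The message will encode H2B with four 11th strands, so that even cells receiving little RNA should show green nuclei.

Native strands serve this purpose badly. Four of them make HeLa H2B only about a third brighter than one does, so weak delivery is still easily missed. Redesigned strands raise the four-copy signal to just over twice that of one. To obtain them, delete Asp-Met-Met from the end of each repeat and append one or two aspartates, with position 12 either unchanged or converted to tyrosine. Using one reagent throughout, compare the resulting arrays with the native array against a co-expressed reference fluorophore. Then rank the reagents with the brightest improved array that does not aggregate.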